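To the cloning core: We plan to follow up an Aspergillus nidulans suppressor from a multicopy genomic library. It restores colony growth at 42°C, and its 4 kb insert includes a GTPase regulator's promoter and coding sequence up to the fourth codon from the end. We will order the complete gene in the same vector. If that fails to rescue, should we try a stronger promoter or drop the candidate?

Reply: Your two plasmids would make differently ended proteins, and material added to a protein can change how it moves or binds. Builders of fluorescent sensors meet this when bulky inserts in a binding protein's loops yield fewer working sensors than fusions at its ends, probably because they disturb folding or closure.

Your addition comes from translation running into the vector. In yeast, such a changed ending can itself cause suppression. If that holds in Aspergillus, a stronger promoter may achieve nothing, while dropping the gene would discard a real suppressing allele.

Keep the candidate. We would sequence both junctions, translate to the first stop, and rebuild that exact variant. We would also make the full-length protein with an unrelated tail. Plate both beside the untagged gene, library plasmid and empty vector, keeping promoter and 3′ UTR identical among the new constructs. If both tailed versions rescue, an altered terminus is responsible. If only the rebuilt variant does, test truncation and extension separately, and if it fails, revisit the rest of the insert. Rescue by a tagged version alone would not establish dosage suppression.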